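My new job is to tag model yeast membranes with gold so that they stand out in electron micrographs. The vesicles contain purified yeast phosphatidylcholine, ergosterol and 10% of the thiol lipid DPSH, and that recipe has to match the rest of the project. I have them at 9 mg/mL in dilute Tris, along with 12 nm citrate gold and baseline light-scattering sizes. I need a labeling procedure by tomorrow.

DPSH's phosphate will make these membranes negative, pushing citrate gold away before any thiol can bind. Since I cannot add cationic lipid, I will reverse their charge temporarily. I will titrate the vesicles with 1 M HCl until the zeta potential is positive, perhaps near pH 2. I must not acidify the gold alone, which would aggregate. Next I will add two 50 µL portions, three minutes apart, to 220 µL of colloid, stir for two hours, dialyze overnight against cold Tris and check the pH. These lipids may behave differently from DOPC, so I will recheck sizes afterward.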